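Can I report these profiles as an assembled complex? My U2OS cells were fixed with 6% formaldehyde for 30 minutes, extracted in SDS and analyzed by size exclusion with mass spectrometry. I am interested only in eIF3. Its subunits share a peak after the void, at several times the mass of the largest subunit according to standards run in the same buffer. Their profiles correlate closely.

Yes, the ordinary reading holds. Fixed samples mislead when too few crosslinks form and SDS releases monomers, a particular concern for complexes in or facing the mitochondrial matrix. Your target is cytosolic, and its subunits elute together far above their individual masses, so they evidently stayed linked. That position also rules out coincidental overlap of free subunits.

Report the peak as consistent with assembled eIF3, giving the median pairwise Pearson correlation and the elution position. Call the mass apparent, because denaturation changes how large a particle looks.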